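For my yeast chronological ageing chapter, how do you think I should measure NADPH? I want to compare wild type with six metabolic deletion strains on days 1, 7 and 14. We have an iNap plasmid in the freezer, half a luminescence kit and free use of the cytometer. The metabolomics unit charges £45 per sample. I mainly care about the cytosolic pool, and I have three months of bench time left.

Use iNap on the cytometer, since the kit and metabolomics both lose compartment information. Check that your plasmid has a yeast promoter active in stationary phase.

- Record green emission from 405 and 488 nm excitation in three independent cultures per strain, subtracting sensor-free autofluorescence and excluding dead cells with a far-red dye.
- Run iNapc in parallel, because ageing yeast acidify, shifting the ratio. Measure in spent medium, as fresh glucose changes NADPH rapidly.
- Pilot all seven strains to day 14 now, since prolonged redox disruption might extinguish iNap in a mutant while wild type stays readable. Compare strains only at ages when they remain above background and 1 to 2 mM diamide still lowers the ratio.

Save the kit for confirming hits. If the sensor fades, send wild type and two priority strains for whole-cell metabolomics at two ages in triplicate (£810, against £2,835 for everything).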